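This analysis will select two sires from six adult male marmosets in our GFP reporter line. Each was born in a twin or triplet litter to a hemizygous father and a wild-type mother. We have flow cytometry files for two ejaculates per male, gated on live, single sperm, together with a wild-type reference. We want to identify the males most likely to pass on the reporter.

Every candidate shared fetal circulation with a possible carrier. Such males can have substantially fluorescent sperm without inheriting the transgene, so we will not rank them by percentage positive. Because evidence for this sperm effect is limited, we will apply no cutoff either. Eligibility will require positive transgene PCR, with controls, on both sperm DNA and skin fibroblasts. Fibroblasts will first be frozen, thawed and recultured for at least five days to deplete sibling-derived blood cells. Males negative in both will be excluded regardless of fluorescence, and weak or conflicting results will be retested with purified sperm.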